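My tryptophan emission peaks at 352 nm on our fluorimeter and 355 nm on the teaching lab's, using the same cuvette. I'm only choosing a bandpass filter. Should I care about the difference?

No, 3 nm won't change which filter you buy. Tryptophan's emission band is about 60 nm wide and nearly flat at the top, and two fluorimeters commonly differ this much through wavelength calibration and detector response.

I'd choose a filter centred at 350 to 360 nm and 40 to 60 nm wide, taking whichever stock part is closest. Go wider if you're short of photons, or narrower if background is the problem.

A few other specifications matter more than the exact centre:

- Look for blocking of OD 5 to 6 at your excitation wavelength, with good blocking across the rest of your detector's range.
- Check the peak transmission. Hard-coated UV filters often pass over 70%, while cheaper traditional ones may pass only 30%.
- Keep the water Raman line outside the passband if your samples are dilute. It falls near 310 nm with 280 nm excitation and 328 nm with 295 nm excitation, so a passband starting around 335 nm avoids both.

A filter passing roughly 335 to 385 nm would suit either reading. Mount it square to the beam where the light is reasonably collimated, since tilting shifts the passband to shorter wavelengths.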